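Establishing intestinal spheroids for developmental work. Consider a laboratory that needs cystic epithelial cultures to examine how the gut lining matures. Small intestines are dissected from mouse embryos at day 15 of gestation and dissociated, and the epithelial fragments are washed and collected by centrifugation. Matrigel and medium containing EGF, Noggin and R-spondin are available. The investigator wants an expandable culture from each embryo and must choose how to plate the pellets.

Most workers would first mix the pellet into Matrigel and plate domes, and here that is correct. Direct embedding becomes unreliable when fetal-like spheroids are sought from collagenase/dispase digests of adult intestinal wall. Such cells need an hour in liquid medium on set gel to attach before being overlaid. These donors, however, are embryos, and true fetal epithelium forms spheroids without that step.

Suspend the fragments in cold Matrigel, dispense drops, set them at 37°C and add the complete medium. Retain R-spondin at every feed, because fetal spheroids depend on it.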